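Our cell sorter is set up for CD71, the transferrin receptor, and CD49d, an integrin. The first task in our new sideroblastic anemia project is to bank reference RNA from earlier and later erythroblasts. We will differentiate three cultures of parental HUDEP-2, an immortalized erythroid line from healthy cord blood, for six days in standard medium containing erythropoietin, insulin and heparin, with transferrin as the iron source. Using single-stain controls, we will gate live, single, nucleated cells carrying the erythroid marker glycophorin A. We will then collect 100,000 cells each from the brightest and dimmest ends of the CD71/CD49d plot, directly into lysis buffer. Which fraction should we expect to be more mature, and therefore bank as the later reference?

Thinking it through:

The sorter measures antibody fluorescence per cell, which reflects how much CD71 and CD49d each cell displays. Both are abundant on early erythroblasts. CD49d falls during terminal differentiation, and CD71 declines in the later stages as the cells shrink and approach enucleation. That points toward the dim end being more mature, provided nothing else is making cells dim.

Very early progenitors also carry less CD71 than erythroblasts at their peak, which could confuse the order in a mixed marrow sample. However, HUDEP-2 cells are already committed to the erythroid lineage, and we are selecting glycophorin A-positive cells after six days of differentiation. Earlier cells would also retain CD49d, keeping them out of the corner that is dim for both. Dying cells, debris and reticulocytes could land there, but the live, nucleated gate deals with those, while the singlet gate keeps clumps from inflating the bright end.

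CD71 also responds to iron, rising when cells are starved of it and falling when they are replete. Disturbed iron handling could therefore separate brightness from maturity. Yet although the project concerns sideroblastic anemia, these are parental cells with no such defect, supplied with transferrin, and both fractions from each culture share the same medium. With heme synthesis intact and no added iron load, these are the conditions under which the usual decline of both markers applies. We can rely on it here without assuming that either marker would remain trustworthy in diseased cells.

That leaves the sort itself. Spillover between channels could produce an artificial diagonal, but our single-stain controls let us compensate for it. Neighboring stages overlap in brightness, so taking the two extremes helps, and we only need one fraction to be later than the other. Collecting straight into lysis buffer gives the RNA little time to change, while three cultures will show how much the preparations vary.

We should run the sort as designed and bank the fraction dimmest for CD71 and CD49d as the later reference, with the brightest as the earlier one. For parental cells in standard medium we can be confident of that order, although each fraction will contain a mixture of nearby stages.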